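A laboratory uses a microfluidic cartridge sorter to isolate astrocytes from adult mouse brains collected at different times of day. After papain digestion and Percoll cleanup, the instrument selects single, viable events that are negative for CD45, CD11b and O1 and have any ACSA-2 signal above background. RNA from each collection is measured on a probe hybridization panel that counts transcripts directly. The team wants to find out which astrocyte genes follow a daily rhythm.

Accepting any signal above background pools ACSA-2-high and ACSA-2-intermediate events. For each gene, counts are therefore proportional to H × h + I × i, where H and I are event numbers and h and i are average transcripts per event.

For both neuronal and endothelial markers, h is tiny, so the second term dominates. The exclusions target neither source, and neuronal death cannot guarantee that i is zero, since RNA-bearing fragments can score as viable.

It follows that I must approach zero. Gate the two populations separately, refine the boundary using their distinct scatter, and collect only high events. Check that Syt1 and Pecam1 become very low on this instrument.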